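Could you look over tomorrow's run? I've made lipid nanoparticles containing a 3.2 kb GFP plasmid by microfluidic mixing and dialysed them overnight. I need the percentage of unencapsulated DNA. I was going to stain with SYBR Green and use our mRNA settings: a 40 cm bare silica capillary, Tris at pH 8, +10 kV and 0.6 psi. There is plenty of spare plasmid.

Borrowing the mRNA settings is the natural choice, but they make free plasmid co-migrate with the stained particles, so you cannot integrate it separately. Instead, rinse for one minute with a dynamic neutral coating to suppress electroosmotic flow, then apply −10 kV with 0.6 psi forward pressure. Expect free DNA near 2–3 minutes and particles from about 4 minutes. Measure the early peak in intact and propanol-disrupted aliquots against matrix-matched standards to obtain free over total. Few formulations have been tested, so confirm that spiked plasmid increases that peak proportionally.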